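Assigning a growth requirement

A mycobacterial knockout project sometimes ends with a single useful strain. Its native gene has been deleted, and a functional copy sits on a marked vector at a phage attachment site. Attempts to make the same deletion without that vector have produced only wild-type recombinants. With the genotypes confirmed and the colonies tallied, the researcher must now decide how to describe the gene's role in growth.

Attempt to exchange the integrated copy for an empty vector before describing the gene as essential. Mutants that fail to emerge from recombination and counterselection may nevertheless grow well once made. Introduce equal amounts of empty and gene-bearing vectors separately, both targeting the occupied site with a new marker. Select for that marker alone, allow for slow growth, and confirm loss of the old marker and, in candidate nulls, every intact gene copy. Comparable exchange frequencies demonstrate dispensability under those conditions and deliver the mutant. Exchange by only the gene-bearing vector supports essentiality.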